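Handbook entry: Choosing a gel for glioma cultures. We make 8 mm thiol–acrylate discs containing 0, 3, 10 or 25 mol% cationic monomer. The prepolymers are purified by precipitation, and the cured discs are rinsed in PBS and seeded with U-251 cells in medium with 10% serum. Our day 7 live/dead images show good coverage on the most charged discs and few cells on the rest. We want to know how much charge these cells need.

The prepolymers were purified, but the cured discs were only rinsed. Such discs can still suppress colonization, probably through unbound polymer or residual solvent, and strong charge can mask this. Even a gap of around tenfold can vanish once the finished gels are cleaned.

1. Split every formulation, including 0%, into rinsed, ethanol-only and dialyzed groups. Stagger casting so that all receive the same cell suspension.
2. Dialyze the third group for several days in a large excess of water, changed daily. This is the essential step. The minimum time is unknown, so extend it until counts on neutral discs plateau.
3. Give the dialyzed and ethanol-only groups one hour in 70% ethanol. Ethanol disinfects, but needs its own control because it may also extract residues.
4. Wash all discs three times in sterile PBS and equilibrate in medium for one hour at 37°C, so that all start alike.
5. Recheck stiffness and swelling in PBS, because ester crosslinks can hydrolyze.
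6. Seed alongside tissue culture plastic. Count after a few hours to separate attachment from growth.
7. At days 3 and 7, measure live density, spread area and circularity (4π × area/perimeter²). Cells on weakly charged gels may stay round after their numbers recover. Few dead cells do not prove cleanliness, since unattached cells wash away.
8. Divide cationic by neutral density within each treatment. Test the charge-by-purification interaction by two-way ANOVA on biological replicates, to see whether processing changes the effect of charge.

If the ratio falls toward one because neutral discs improve, the cells do not require a cationic network. Until then, report the charge effect only for gels as prepared. The evidence is limited to one cell line and polymer system in serum, with no leachable identified, so let this comparison decide for our gels.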